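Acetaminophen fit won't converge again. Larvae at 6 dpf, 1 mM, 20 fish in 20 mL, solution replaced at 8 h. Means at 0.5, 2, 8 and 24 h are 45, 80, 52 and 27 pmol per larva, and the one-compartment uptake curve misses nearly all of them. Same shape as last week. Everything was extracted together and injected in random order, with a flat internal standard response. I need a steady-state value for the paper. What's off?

The model is what's off. A one-compartment curve with constant uptake and clearance can only rise to a plateau, while your means peak around 2 h and then fall by two thirds. These data contain no demonstrated steady state. By 6 dpf, larvae have working livers and kidneys, and neither rate need stay fixed, so levels can fall even in a constant bath. The repeated shape, random injection order and flat internal standard all argue that the decline is real. Such declines do not occur with every drug or in every lab, so check what is behind yours.

- Increasing elimination is my best bet. Larvae sulfate and glucuronidate acetaminophen, and clearance may be rising with development or exposure. Measure both conjugates in your leftover extracts and any saved medium. Continued metabolite production as parent falls would support this, though constant metabolism alone would still give a plateau.

- Toxicity at 1 mM could be reducing uptake or retention. Check heartbeat, edema and survival, and run 100 µM alongside. If only 1 mM gives the decline and those larvae look unwell, use the lower dose.

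Depletion by the fish is implausible, since the bath holds 20 µmol, the larvae together contain just 1.6 nmol at the peak, and the fall continues after renewal. Still, assay the final bath and check its pH to confirm that exposure stayed constant.

For your manuscript, report the observed peak of 80 pmol per larva at 2 h, the 24 h value of 27, and the area under the curve from 0 to 24 h, about 1,130 pmol·h per larva by linear trapezoids from zero. That gives a time-weighted mean of 47 pmol per larva, which is a defensible single exposure figure if labeled as such. A model with time-dependent clearance could describe the shape, but four means will not constrain it.

If steady state is essential, sample at 0.5, 1, 2, 4, 8, 16, 24, 32 and 48 h, with three pools each, regular renewal and identical quick rinses. Add a fresh 2 h exposure in 7 dpf siblings: a low value points to age, while one near 80 points to prolonged exposure. Claim a plateau only if three successive late points agree within about 20% without a trend. Otherwise, stay with the time-weighted mean.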